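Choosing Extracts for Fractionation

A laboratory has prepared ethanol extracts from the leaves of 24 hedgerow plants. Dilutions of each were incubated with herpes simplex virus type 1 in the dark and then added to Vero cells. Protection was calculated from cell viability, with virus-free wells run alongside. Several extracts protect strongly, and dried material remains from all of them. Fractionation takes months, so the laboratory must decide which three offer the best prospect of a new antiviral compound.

Alcoholic leaf extracts usually contain pheophorbide A, a chlorophyll breakdown product that can inactivate enveloped viruses at tens of nanograms per milliliter, even with dark incubation. At 0.1% by mass, a 50 µg/mL dose delivers 50 ng/mL, which may explain all its protection. Ranking by protection therefore risks rediscovering this pigment, while rejecting every extract containing it discards good leads. Instead, look for activity beyond its contribution.

1. Quantify the pigment in every extract by HPLC at 650 nm against an authentic standard.
2. Test pure pheophorbide A with your own virus, cells and lighting in three independent runs. Use up to twenty concentrations, closely spaced where the response is steep. Fit fractional protection as P(c) = c^h / (EC50^h + c^h), where EC50 gives half protection and h is the slope.
3. At each dose, calculate c = dose × pigment mass fraction, then excess = measured protection − P(c).
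4. Compare at the lowest strongly protective, non-toxic dose within a dose-dependent response. Dilute further if the prediction approaches 100%, because saturation conceals other actives. Consult the virus-free wells, since toxicity can depress protection and stimulated metabolism can inflate it.
5. Estimate noise from controls, starting at about ten percentage points. Keep extracts with over 80% protection and a positive excess that is significant given uncertainty in both measurement and prediction. Where pigment is negligible, compare against zero plus noise.
6. If too many qualify, rank by excess, breaking ties by lower effective dose.
7. Partition the leaders between ethyl acetate and water. Repeat the comparison then and after fractionation, because the pigment concentrates unevenly. Use LC-MS to find features enriched in fractions with excess over their inactive neighbors, and test pure candidates.

Excess may still reflect tannins, related pigments or synergy, and this approach has not been shown to yield new antivirals. Evidence is limited and mixed across laboratories, so check your own curve. If the pigment is inactive at the concentrations present, the correction adds little.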